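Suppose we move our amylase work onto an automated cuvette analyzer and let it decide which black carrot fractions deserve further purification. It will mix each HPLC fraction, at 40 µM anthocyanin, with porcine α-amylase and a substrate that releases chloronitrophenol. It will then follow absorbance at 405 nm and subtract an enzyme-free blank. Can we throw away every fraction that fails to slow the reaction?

Hold on to those tubes. At this dose, several purified black carrot anthocyanins match or outrun the control even after blanking, yet at least one of them inhibits at 100 µM when you follow the reaction's heat. If an optical artifact is responsible, automating the same absorbance reading will simply carry it along.

Laboratories get different results here, so have your analyzer read chloronitrophenol standards from 0 to 35 µM, with and without each fraction at 40 µM, keeping the pH equal. Compare the slopes to see whether your fraction changes the product's signal.

Then, however that comes out, take the apparent failures to an isothermal titration calorimeter. Put about 1 mM substrate in the cell at 37 °C, with or without 100 µM anthocyanin. Make one injection of enzyme, to about 5 nM, and wait for the power to return to baseline. An inhibitor gives you a lower starting power and a longer reaction. Verify your concentrations, and run cyanidin-3-glucoside identically so that you can rank the fractions at that dose. Any fraction that inhibits here goes on for purification.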